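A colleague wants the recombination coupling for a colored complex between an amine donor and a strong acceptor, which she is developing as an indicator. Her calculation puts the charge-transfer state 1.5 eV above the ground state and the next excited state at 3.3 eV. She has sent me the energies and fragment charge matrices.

Pairwise recombination couplings can be 30 to 100 times too large when the charge-transfer state sits among local excitations and mixes with them. Here its nearest excited neighbor is 1.8 eV away, so that source of contamination is absent. Ordinary two-state fragment charge difference should do.

I'll use |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²], with ΔE = 1.5 eV and Δq the donor-minus-acceptor charge matrix. Reports differ on when extra states matter, so I'll check the resulting rate against her lifetime once she measures it.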